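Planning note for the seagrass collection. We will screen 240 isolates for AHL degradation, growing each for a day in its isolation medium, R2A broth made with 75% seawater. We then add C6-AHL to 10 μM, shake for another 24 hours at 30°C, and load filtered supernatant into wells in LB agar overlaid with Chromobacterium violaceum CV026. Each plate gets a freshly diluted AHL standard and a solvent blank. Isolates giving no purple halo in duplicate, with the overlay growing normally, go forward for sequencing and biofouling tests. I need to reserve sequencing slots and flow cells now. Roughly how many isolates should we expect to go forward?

What does a missing halo mean? It means little active AHL reached a responsive reporter. Normal overlay growth argues against killing. Some isolates might suppress pigment in other ways, but I would expect them to be a minority. The starting 10 μM is readily detectable by CV026.

Has the standard been through what the samples have? No. It is fresh, while the sample AHL spends a day at 30°C in a seawater culture. The lactone ring opens without any enzyme under alkaline conditions, and CV026 does not respond to the open form.

Will these cultures be alkaline? Probably. Seawater starts near pH 8, and R2A has little phosphate to buffer it. Shaking drives off carbon dioxide, and growth on amino acids and pyruvate tends to raise the pH. At pH 8 or above, I expect a half-life of hours, so a day could take the signal below detection. Even sterile medium might lose much of it. The fresh standard and solvent blank would still look perfect, and duplicates would agree.

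How many would pass, then? As written, I expect well over half, and possibly nearly all 240, mostly without true degrading activity. I am fairly sure of the risk, but the count depends on culture pH.

I would hold off booking on that number. Buffer the assay near pH 6.5 with MES or MOPS, and carry sterile medium with AHL through the whole incubation. Reserve slots from the hit rate you get once that control stays purple.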